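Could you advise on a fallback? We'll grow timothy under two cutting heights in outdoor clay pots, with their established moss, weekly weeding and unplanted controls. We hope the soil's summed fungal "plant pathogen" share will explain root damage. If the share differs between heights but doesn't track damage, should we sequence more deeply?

You're treating everything that meets a broad criterion as one functional pool. Bystanders enlarge such pools, and greater precision keeps them in. Carbon labelling overstates photosynthetic malate in maize in this way, probably because other malate takes up label as well.

Your bystanders could be moss parasites, inflating the apparent threat to timothy and suggesting a cutting effect that never involved its roots.

Reuse the reads you'll have. Most of the difference may belong to one taxon whose likely host is moss, which neither weeding nor absence from your controls would disprove. Find the biggest contributors, check their hosts, and rerun the model without them. Report both estimates, then compare damage with plausible timothy pathogens alone before suggesting any mechanism.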